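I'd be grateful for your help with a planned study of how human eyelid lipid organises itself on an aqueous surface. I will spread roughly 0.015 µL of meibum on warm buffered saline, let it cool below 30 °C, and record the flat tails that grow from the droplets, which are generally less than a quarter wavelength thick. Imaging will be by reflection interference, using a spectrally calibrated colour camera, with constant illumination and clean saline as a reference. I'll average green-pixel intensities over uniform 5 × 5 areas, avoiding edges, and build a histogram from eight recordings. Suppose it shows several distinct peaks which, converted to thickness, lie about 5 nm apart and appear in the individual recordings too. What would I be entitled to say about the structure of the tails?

Below a quarter wavelength of optical thickness, the reflectance of a lipid film on saline rises steadily with thickness. Distinct intensity levels therefore correspond to distinct optical thicknesses, whereas a continuously varying film would give a broad distribution. Any tails near or beyond the first reflectance maximum, roughly 90 nm in green light, are best excluded from the spacing estimate.

One question is whether using only green pixels could create the peaks. The channel's spectral response sets the conversion from intensity to thickness, but that conversion is smooth and is known from the calibration. It can stretch a distribution, but cannot divide a continuous one into a regular series of peaks. Red or blue pixels would give different intensities that should convert to the same thicknesses.

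Another question is what fails to cancel against saline. With constant illumination, lamp intensity and camera gain divide out, and both surfaces are flat and nearly coplanar. The lipid's refractive index does not cancel, and ordered lipid may differ somewhat from the bulk value. An error of 0.02 would alter thin-film estimates by roughly 10%, or about half a nanometre per step. Residual background light would likewise distort the scale smoothly. Neither would generate steps, and their presence within individual recordings rules out an artefact of pooling different exposures.

The result would support the conclusion that the tails have discrete thicknesses, consistent with stacks of lamellae about 5 nm thick, with neighbouring peaks differing by one lamella. That is a plausible molecular dimension for the long wax and cholesteryl esters of meibum. The spacing should be quoted with the assumed refractive index. The claim applies to cooled tails on saline, and does not by itself establish the molecular packing within each lamella or the structure of the warmer tear film on the eye.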